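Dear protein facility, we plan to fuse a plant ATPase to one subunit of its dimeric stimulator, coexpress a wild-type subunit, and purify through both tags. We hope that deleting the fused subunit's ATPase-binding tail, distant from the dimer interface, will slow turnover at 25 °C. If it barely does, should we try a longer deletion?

Dear colleague, your complex has time to change after capture, and a changed sample can pass for the original when its products give the same signal. In drug analysis, a fragile metabolite can vanish while recovered radioactivity stays high, probably because its breakdown product keeps the label.

Your equivalent would be unfused subunits escaping and forming wild-type dimers, which might sustain turnover and hide the tail's importance. Losing a partner contact can loosen a complex even with its dimer interface untouched.

Before cutting further, send us the mutant and wild type for size exclusion with multiangle light scattering in assay buffer at 25 °C. Free dimer would mean that your rate describes a mixture. Normal turnover argues against a role for the tail only if the mutant stays intact.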